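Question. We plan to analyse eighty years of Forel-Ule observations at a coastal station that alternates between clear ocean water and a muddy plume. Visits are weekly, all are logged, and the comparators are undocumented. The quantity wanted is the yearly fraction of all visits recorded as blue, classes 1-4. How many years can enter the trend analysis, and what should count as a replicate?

Model answer. Undocumented equipment may have changed in range, which creates false trends when values once out of reach become recordable. This scale joins the Forel set (1-11) to the Ule set (12-21). A crew with only the first would enter brown water as green or leave a blank, so a study of browning should exclude periods whose turbid samples unexpectedly lack high classes.

That error matters only if it changes the statistic, however. A plume visit counts as "not blue" whether entered as 16, 11 or a blank, and classes 1-4 are available with either kit. Use all eighty years, treat each yearly fraction as one observation, and test the trend with the usual allowance for serial correlation.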